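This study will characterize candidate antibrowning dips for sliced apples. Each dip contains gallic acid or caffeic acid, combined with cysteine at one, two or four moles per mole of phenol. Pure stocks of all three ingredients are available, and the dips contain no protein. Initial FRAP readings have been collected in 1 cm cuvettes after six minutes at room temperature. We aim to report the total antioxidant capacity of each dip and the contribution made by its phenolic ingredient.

The initial readings will not serve as either endpoint. Although cysteine responds weakly alone in FRAP, a twofold excess can roughly double the signal of gallic acid and raise that of caffeic acid nearly fivefold. Subtracting a cysteine control misses this interaction, and allowing one or two extra electrons per thiol tends to underestimate it. We will treat any excess as assay bias and draw no conclusion about biological synergy.

We will first quantify the bias. Each ingredient will be assayed alone at exactly the final concentration it has in each mixture. Percent deviation will be calculated from blank-corrected absorbances as 100 × (mixture − sum)/sum. The expected factors rest on few compounds and the mechanism is unproven, so every pair and ratio will be measured.

Total capacity will come from CUPRAC. We will add 2 mL of diluted dip to 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate, wait 30 minutes and read at 450 nm. The same additivity test will be applied, with agreement expected within about 5%.

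The phenolic contribution will come from aliquots treated with mercury(II) acetate before any assay reagent is added. This removes both the cysteine signal and the interaction. We will use 2.5 moles per mole of cysteine for FRAP and 5 for CUPRAC. In FRAP, doses below one equivalent mask incompletely and doses above 2.5 cause turbidity, so either error reads high. Where cysteine content is uncertain, we will run a dose series and select the plateau at which the solution is clear.

Masked results will be accepted only if mercury leaves the blank unchanged and a masked standard mixture agrees with its phenol alone within about 10%. Phenolic shares of the total will be calculated within CUPRAC. Because mercury is highly toxic, all treated solutions and contaminated consumables will be collected as hazardous waste.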